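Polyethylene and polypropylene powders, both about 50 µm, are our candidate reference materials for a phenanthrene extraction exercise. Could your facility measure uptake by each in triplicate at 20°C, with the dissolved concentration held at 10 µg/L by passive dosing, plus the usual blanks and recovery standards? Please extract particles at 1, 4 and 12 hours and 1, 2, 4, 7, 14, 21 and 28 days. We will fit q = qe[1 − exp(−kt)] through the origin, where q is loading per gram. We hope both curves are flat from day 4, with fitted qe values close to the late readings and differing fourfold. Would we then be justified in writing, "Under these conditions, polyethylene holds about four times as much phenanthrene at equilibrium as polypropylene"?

Your sentence depends on both plateaus being true equilibria, so it is worth asking what else could produce two flat curves a factor of four apart.

A falling water concentration could stop uptake early, whether through depletion, wall losses or degradation. Holding it at 10 µg/L by passive dosing removes that explanation, and extracting the particles directly means that losses elsewhere are not counted as uptake. Your blanks and recovery standards cover contamination and analytical losses.

The more serious possibility is that phenanthrene diffuses much more slowly in polypropylene, so that it merely appears to hold less. A single exponential can return a convincing qe from an unfinished curve, so the fit alone would not settle this. However, uptake into particles that are still far from full grows roughly with the square root of time. Between days 4 and 28, the loading would rise about 2.6-fold, which triplicates at five time points should readily show. Slow transfer through the surrounding water would likewise leave a rising curve. Neither could give the flat readings you describe, and agreement between qe and those readings would mean that the ratio does not rest on extrapolation.

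Could the surface fill quickly while the interior remains effectively closed? Spheres of 50 µm offer only about 0.1 m² per gram, and your concentration is around 1% of phenanthrene's solubility, so I would expect surface adsorption to be small. At 20°C, the amorphous regions of both polymers are above their glass transitions, and the distance to the centre is only 25 µm. Diffusion slow enough to leave a large capacity hidden, with no visible rise over 24 days, is not a credible alternative. The crystalline regions do exclude phenanthrene, but that is part of each material's equilibrium capacity.

Other grades could differ in crystallinity, and the ratio might change with temperature or concentration. Your wording limits the claim to these conditions, which include the two powders tested, so that does not undermine it.

If the measurements come out as you hope, then yes, you would be justified in writing that sentence. The experiment can go ahead as you have specified it.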